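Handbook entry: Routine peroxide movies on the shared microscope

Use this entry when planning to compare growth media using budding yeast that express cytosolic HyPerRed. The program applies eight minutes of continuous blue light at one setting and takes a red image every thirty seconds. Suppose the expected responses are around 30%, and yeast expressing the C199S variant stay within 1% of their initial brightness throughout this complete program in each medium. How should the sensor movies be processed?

A HyPerRed trace combines brightening by peroxide with any dimming caused by illumination. In budding yeast, minutes of continuous blue light can make the trace fall while peroxide rises. Where such fading matters, the normalized sensor signal is divided by the mean normalized signal of peroxide-insensitive C199S cells. Here, C199S stays flat through both the blue stimulus and the red imaging, with drift far below the expected response, so ordinary baseline normalization is enough.

1. Keep the stated light setting, exposures and duration, because the flat C199S trace applies to those conditions.
2. Measure each sensor cell before the blue light starts. This value, F(0), captures how bright that cell is to begin with.
3. Calculate F(t)/F(0) for every frame, so that cells with different amounts of probe can be compared.
4. Read a rise above 1 as a relative increase in peroxide, since fading contributes negligibly here.
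5. Average the normalized traces for each medium and compare them directly, with no further correction.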